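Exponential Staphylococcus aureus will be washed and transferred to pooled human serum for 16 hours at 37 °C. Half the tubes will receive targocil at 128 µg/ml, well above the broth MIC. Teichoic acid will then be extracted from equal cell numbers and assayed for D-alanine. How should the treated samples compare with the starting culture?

It is tempting to predict no change, but that forecast takes a sensitivity seen under laboratory conditions and applies it to host-like ones. Organisms often resist in their natural setting what overcomes them in an artificial one. Some wheat, for example, resists bunt fungus outdoors but fails after artificial chilling and greenhouse growth, probably because the cold weakens its resistance.

Here the broth MIC is the indoor verdict, and trusting it would lead us to label incompletely inhibited cells as a baseline control.

Expect the treated samples to exceed the starting culture. In these non-multiplying cells, the export inhibitor targocil does not hold D-alanylated teichoic acid down, although inhibitors of the first enzyme, TarO, do. The difference is unexplained and cannot be read from a pathway diagram.

For a baseline control, include separate tubes with 64 µg/ml tarocin A1 and 128 µg/ml tunicamycin. Check viability, measure polymer as well as D-alanine, and calculate (inhibitor − broth)/(serum − broth) for each. Accept values near zero.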